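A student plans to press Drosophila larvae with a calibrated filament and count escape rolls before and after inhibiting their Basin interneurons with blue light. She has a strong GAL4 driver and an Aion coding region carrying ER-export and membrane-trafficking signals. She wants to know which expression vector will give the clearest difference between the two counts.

Start with 5×UAS. Surface channel number is roughly the amount made multiplied by the fraction delivered. Trafficking signals raise that fraction, so less protein achieves silencing. Beyond that point, extra expression adds little inhibition but can impair rolling before illumination. The measured difference is dark rolling minus lit rolling, so 20×UAS can shrink it by lowering the first term.

This defect is established only for Aion in one circuit. Check dark-reared, retinal-fed larvae against parental and no-retinal controls, and increase expression only if they match and silencing is inadequate.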